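How far can I trust the word "specific"? I've been reading about immune cells in the mouse abdominal cavity, where the surface protein CD115 is taken to mean macrophage. Some apparent dendritic cells carry it too, and they swell the macrophage count. Staining for a second protein, RELMα, splits the ambiguous group.

Fly genetics offers another case. Genetic switches catalogued as specific to salivary glands can kill every larva when used to trigger cell death, so the glands seem essential. Yet glandless larvae can survive on soft food. The switches are probably active in vital tissues as well.

In both, the label seems to reach further than its reputation, so the intended target can be credited with something else's numbers or effects.

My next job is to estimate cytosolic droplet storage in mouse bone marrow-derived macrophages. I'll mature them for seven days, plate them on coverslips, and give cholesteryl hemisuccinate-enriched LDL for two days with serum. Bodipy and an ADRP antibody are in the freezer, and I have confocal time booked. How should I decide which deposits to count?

ADRP would be my CD115 or my gland switch, and lipid stuck in endolysosomes would be the unintended catch. I'd overestimate droplets and miss a processing defect. The resemblance is only logical, since I don't know that ADRP actually sits on endolysosomes. Unresolved neighbouring structures might produce the rings.

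Still, in RAW264.7 cells given these particles, persuasive ADRP rings can enclose lipid that other evidence assigns to endolysosomes. Labs report mixed results, so for primary cells this is a suspicion to test. Unlike the fly workers, I can keep my marker and add another. I'll stain LAMP-2 in the same cells and profile each deposit in single slices, with acetylated LDL droplets setting the negative threshold. Only deposits with ADRP and no LAMP-2 ring will count. Double-positive and unresolved ones get their own columns.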